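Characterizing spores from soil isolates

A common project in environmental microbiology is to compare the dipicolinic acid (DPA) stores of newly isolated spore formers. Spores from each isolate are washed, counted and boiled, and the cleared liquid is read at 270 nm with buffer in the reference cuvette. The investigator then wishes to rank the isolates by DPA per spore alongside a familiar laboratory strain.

Set aside an unboiled control from every spore preparation. Hold it at 37°C for an hour while an equal aliquot boils, clear both by centrifugation, and record both absorbances and the increase caused by boiling.

This control matters because a buffer reference cannot correct for nucleotides, proteins or other absorbing material in the sample. Spores with almost no DPA can read high without heating and barely change afterward, so their boiled value may equal that of a well-stocked strain. The behavior is known from Clostridium difficile mutants, and its prevalence among soil isolates is unknown. Check about three independent preparations of each isolate.

Confirm the ranking with terbium. Combine 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride, wait 15 minutes, and measure fluorescence (excitation 270 nm, emission 545 nm). Prepare standards in matching buffer, since phosphate can suppress the signal. Multiply the boiled-minus-unboiled concentration by extract volume and divide by spore count. Prefer this result to absorbance whenever added DPA is properly recovered.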